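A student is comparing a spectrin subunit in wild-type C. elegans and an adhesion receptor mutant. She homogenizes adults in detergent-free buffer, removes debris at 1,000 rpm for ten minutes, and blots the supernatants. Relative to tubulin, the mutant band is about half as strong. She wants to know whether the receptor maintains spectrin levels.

**Does the mutant contain less spectrin?**
She cannot tell yet. Even this gentle spin can pellet a large, genotype-dependent share of a membrane-associated protein. Neither tubulin normalization nor replication corrects that.

**What should she measure?**
She should blot worms boiled in SDS without clearing. Separately, she should repeat her spin, resuspend each pellet to its supernatant's volume, and load equal volumes. The pelleted share is pellet/(pellet + supernatant).

**How should she interpret the results?**
A larger share with an undiminished total means redistribution. Only a lower total shows loss, and both can occur together.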